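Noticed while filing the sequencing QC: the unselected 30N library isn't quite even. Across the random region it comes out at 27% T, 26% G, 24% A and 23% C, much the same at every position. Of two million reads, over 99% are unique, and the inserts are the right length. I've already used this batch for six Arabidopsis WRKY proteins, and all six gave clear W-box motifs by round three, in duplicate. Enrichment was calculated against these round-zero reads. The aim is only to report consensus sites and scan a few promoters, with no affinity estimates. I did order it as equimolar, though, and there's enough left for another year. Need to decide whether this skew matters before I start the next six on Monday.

The skew doesn't matter for what you're doing, so use the same batch on Monday. A few percentage points is normal for an equimolar order, because the four bases don't couple equally well during synthesis. Your library is diverse and the right length, calculating enrichment against round zero accounts for the starting composition, and six duplicated W-box results show that it works.

Keep using those round-zero reads as the background, including when you build the logos. For promoter scans, use a background drawn from Arabidopsis promoters, which are much more AT-rich than your library. Note the composition in your methods, and freeze the remaining stock in aliquots to protect it from contamination with selected DNA over the year.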